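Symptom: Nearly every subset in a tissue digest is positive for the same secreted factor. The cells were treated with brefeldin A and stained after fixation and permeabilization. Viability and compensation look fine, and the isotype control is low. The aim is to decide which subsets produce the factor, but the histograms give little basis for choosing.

Possible cause: Some subsets may be carrying factor released by other cells. Permeabilizing gives the antibody access to the interior without hiding the surface. Bound factor can survive digestion, persists in brefeldin A, and is real antigen, so the isotype stays low.

Test: Prepare paired aliquots from a fresh sample. Add antibody to cold, intact cells in one, then fix and permeabilize. In the other, add it after permeabilization. Use equal antibody concentrations, identical settings and separate background controls. For each subset, divide the background-subtracted surface median by the corresponding total. If this fraction is negligible, surface capture is not the explanation.

Remedy: Otherwise, compare subsets on total minus surface, treating this as a rough, unvalidated estimate. Confirm each candidate by sorted-cell qPCR, single-cell RNA sequencing or in situ hybridization, because endocytosed factor also appears internal. Producers should have both internal protein and transcript. Largely external signal with scant RNA suggests capture, although some synthesis remains possible.

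If no tissue remains: Describe the subsets as positive, and state that the assay cannot distinguish synthesis from surface binding.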